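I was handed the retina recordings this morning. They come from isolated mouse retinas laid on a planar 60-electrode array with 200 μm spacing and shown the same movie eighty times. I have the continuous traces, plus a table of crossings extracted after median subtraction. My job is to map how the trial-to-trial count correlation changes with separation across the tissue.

The table is tempting, but what would make two electrodes count together? Shared neural input would, and so would any background voltage that the median missed. Those false events could look perfectly spike-like, so browsing waveforms won't settle it. I'll first compare the fraction of crossings coinciding within ±0.5 ms with the partner's rate times 1 ms.

If the excess is widespread, I need to redetect from spatially whitened traces. I'll diagonalize the covariance of the high-passed, median-subtracted data X as EΛEᵀ and set W = E(Λ + εI)^(−1/2)Eᵀ, keeping ε barely large enough for stability. That covariance still contains spikes, and I want only background. So I'll mask whatever exceeds 3σ in WX, refit on the rest of X, and run the full traces through the new W. My first threshold will be −6σ of the whitened background.

One worry is that ganglion cells can have real submillisecond synchrony, which whitening could distort. The method's support is also slim and comes from cortex. I'll show both maps, compare waveforms, and match rates if I lose events.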